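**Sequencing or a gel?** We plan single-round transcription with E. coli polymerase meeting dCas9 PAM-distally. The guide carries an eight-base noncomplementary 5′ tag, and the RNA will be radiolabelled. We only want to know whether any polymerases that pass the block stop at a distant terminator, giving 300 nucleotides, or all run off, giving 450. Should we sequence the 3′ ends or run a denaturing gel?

**Best answer:** Resolution might worry some people, but a 150-nucleotide gap is easy to see.

More noticeable is the loose end where an enzyme begins separating two strands, which probably helps separation get going. An unpaired 5′ guide extension lets more polymerases through from this side, whereas one that pairs with the displaced DNA strand bridges the bubble and holds more back. Your tag may well increase passage.

That would mislead you only if you were measuring the strength of the block. You're asking where transcripts end after passing it, and extra escapees can't change the positions of those bands.

Keep your guide and run the gel. Use 5% denaturing polyacrylamide with an RNA ladder, and look for a band at 300 nucleotides below the run-off product.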